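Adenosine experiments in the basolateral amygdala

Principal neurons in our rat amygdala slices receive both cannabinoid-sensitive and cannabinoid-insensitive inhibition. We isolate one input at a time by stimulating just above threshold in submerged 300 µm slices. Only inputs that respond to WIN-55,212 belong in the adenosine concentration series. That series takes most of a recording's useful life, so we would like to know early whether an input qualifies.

1. Collect 5 minutes of baseline at 32 °C and 10-12 ml/min, so the bath exchanges quickly.
2. Limit 1 µM WIN to 2 minutes. Prolonged exposure reverses poorly, and an averaged dip beyond baseline fluctuations already qualifies the input.
3. Rinse with plain ACSF for around 5 minutes. An antagonist would leave receptors occupied.
4. Start adenosine only after amplitude settles back at baseline, to avoid mixing effects. Otherwise, keep rinsing or abandon the cell.

Support for this washout is thin, so first confirm it in amygdala pilot recordings.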